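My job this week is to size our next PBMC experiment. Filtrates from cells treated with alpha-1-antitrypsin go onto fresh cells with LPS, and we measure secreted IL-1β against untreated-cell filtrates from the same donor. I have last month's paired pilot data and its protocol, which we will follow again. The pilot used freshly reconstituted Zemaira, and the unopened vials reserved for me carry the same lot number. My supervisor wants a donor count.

The usual starting point is a paired power calculation from the pilot. That would mislead if I changed preparations, since suppression follows free Cys232, plentiful in Zemaira after its reducing purification and scarce in Prolastin. Borrowing from ATP assays, where the ranking reverses, would mislead too. But my lot, handling and stimulus match the pilot, so I can proceed.

For 80% power at two-sided 5% significance, I will start from n ≈ 7.85 × (SD of paired differences / mean difference)², refine it with the t distribution, and allow for pilot uncertainty.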